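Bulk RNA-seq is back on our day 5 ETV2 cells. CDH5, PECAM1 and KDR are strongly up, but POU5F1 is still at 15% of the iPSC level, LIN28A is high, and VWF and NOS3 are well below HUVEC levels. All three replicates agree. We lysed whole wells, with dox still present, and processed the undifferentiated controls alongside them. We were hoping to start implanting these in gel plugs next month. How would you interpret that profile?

This looks like immature endothelium mixed with residual undifferentiated cells. Low VWF and NOS3 are expected at day 5, but 15% POU5F1 with high LIN28A raises a teratoma concern.

Bulk RNA cannot distinguish leftover iPSCs from transcripts fading in converting cells, so run flow for CD144 with OCT4 or TRA-1-60. A separate OCT4-positive, CD144-negative population means escapees, while weak OCT4 throughout suggests incomplete conversion.

If you induce with ETV2 alone, check the medium too, since insulin (in mTeSR, Advanced DMEM/F12 and ITS) lowers purity. Try nearly confluent wells in plain DMEM/F12 for the first three days of dox, expecting some cell loss.

I'd sort CD144-positive, TRA-1-60-negative cells, then culture them for a week without dox in endothelial medium with VEGF. Check that CD144 holds, POU5F1 and LIN28A fall, and VWF rises. Also replate some in iPSC medium with ROCK inhibitor to look for colonies.

Next month is realistic if those checks pass. If colonies persist, re-sort or pick a more uniformly inducing clone before implanting.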